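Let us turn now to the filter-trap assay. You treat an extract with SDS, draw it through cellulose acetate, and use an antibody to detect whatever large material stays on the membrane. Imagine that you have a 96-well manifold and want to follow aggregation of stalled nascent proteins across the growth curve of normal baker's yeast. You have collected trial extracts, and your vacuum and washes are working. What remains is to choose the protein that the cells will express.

A membrane can only trap what the cells accumulate, so that choice matters here just as it does on a gel. Taking away lysines protects a stalled chain from Ltn1 and favours the alanine-threonine tails added by Rqc2. You might therefore reach for lysine-free GFP with rare arginine codons. It does get tailed, but it is scarce, and its aggregates escape detection on westerns of plain extracts.

Choose a carrier that copes with the substitutions. Take HA-tagged Protein A ZZ, change each lysine to arginine, and keep the linkers lysine-free. Continue without a stop into a hammerhead ribozyme and in-frame GFP. Check that stop-terminated carriers reach similar levels with and without lysines. Clarify at only about 1,000 g for five minutes, or you may pellet your signal.

The evidence comes from qualitative blots and does not disentangle carrier from stall, so keep both and validate your filter. Boiled samples should show a slow smear on a whole-gel western, and deleting RQC2 should remove both smear and dot.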